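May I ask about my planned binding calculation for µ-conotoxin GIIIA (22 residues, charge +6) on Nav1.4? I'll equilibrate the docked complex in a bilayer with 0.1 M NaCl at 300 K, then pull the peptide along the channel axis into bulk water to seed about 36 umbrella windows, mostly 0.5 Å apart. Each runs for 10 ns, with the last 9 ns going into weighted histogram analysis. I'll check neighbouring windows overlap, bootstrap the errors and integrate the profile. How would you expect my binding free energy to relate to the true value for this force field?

I'll follow the peptide out of the pore. It starts with its arginines and lysines paired to the vestibule's carboxylates. Pulling breaks those contacts far faster than they would break naturally, so each window inherits stretched side chains, a lagging orientation and a vestibule that has not yet taken up replacement water and sodium.

Can one nanosecond erase that history? Water relaxes quickly, but salt bridge exchange, ion entry and reorientation near a charged surface can take several to tens of nanoseconds or longer. Meanwhile, the peptide is still being tugged backwards and has not found its best intermediate contacts. An excess mean force of only 0.3 kcal/mol per Å over 10 Å adds 3 kcal/mol, or about 150-fold in affinity. That seems quite plausible for a +6 peptide. Neighbouring histograms can overlap perfectly while sharing this bias, and bootstrapping only resamples it.

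Next I ask where the peptide ends up. Thirty-six windows cover only about 18 Å, and the Debye length at 0.1 M is about 10 Å. The last window may still feel the channel, so treating it as bulk would omit some attraction, perhaps of order 1 kcal/mol. That would partly offset the first error without reliably cancelling it.

Finally, the peptide can wander sideways and tumble, and the axial profile hides how much of that freedom was sampled. Integration needs the appropriate lateral area, corrections for any restraints and a 1 M standard state, which together can be worth several kcal/mol.

Even with that conversion done properly, I expect the result to be too negative, plausibly by a few kcal/mol and by more than the bootstrap error suggests. I would extend the windows to several tens of nanoseconds, calculate profiles from successive time blocks and discard everything before the depth stops drifting. I would also add windows until the profile is flat and check against windows seeded inward from bulk.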